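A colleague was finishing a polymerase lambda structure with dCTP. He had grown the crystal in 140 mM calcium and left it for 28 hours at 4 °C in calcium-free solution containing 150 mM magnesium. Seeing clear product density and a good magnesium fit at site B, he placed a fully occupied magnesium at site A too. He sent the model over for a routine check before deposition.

The site A assignment is premature, because calcium can remain its main occupant, at around three-quarters, after such a soak. His two observations cannot exclude this. Product persists from earlier turnover, and site B can exchange while site A lags.

He should first refine alternative calcium and magnesium ions from 0.7 and 0.3, with a combined occupancy no greater than one and B-factors resembling the ligands'. Since that expectation rests on little data, he should check difference and anomalous maps, keeping magnesium alone if the geometry fits and no excess scattering appears.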